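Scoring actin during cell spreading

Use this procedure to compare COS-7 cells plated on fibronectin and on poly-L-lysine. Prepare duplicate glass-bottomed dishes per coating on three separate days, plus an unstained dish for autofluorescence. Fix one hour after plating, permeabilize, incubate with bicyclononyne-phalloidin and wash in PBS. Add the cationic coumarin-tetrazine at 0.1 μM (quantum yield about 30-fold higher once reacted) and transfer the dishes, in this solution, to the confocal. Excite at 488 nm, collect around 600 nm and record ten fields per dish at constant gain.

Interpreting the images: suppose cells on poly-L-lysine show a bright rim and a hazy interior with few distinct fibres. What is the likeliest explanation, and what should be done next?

The likeliest explanation is that the cells have attached without building many stress fibres. Poly-L-lysine holds cells electrostatically and gives little integrin engagement within an hour, so focal adhesions and contractile bundles develop poorly. The bright rim is cortical or lamellipodial actin, and the haze is a meshwork too fine to resolve. Cells on fibronectin should generally be flatter and larger, with more distinct bundles.

Because the dishes are imaged in the dye solution, unreacted dye might seem another source of haze. To hide fibres, however, it would have to approach them in brightness. At 0.1 μM and one-thirtieth of the quantum yield, it emits roughly as much as 3 nM of reacted dye. Actin in bundles is present at hundreds of micromolar or more, so labelling even 1% of it gives a signal hundreds of times higher. Confocal sectioning also rejects most of the light from the solution above the cells.

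Nonspecific sticking would have to make up that large gap. The main route by which cationic dyes accumulate in cells depends on membrane potential, which fixation and permeabilization abolish. Any remaining binding should be similar in cells on both coatings, and positively charged poly-L-lysine will not attract a positively charged dye. Dye background therefore cannot plausibly explain a loss of fibres on this coating.

Read the pattern as a real difference in actin organization, and proceed to scoring without adding a wash. With the coating concealed from the scorer, record each cell's spread area, rim-to-interior intensity ratio and presence of stress fibres at a consistent plane near the glass. Average the duplicate dishes and compare coatings using the three days as replicates. Expect smaller footprints and fewer fibre-bearing cells on poly-L-lysine.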